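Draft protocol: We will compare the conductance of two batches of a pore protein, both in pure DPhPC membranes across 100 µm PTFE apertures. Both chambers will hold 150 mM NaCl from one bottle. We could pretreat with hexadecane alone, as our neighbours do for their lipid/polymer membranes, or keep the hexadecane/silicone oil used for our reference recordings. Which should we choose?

Comments: Unequal salt would distort conductance, but a single bottle disposes of that worry.

A preparation shared across a comparison can also penalise the sample it suits less. That requires samples with different needs. DPhPC/polybutadiene-b-poly(ethylene oxide) hybrids, for instance, reportedly leak with hexadecane/silicone oil and seal with hexadecane alone, so the mixture would make them look inferior to lipid.

Both your batches go into pure DPhPC, which works with either oil. Keep the mixture, and stay consistent with your reference recordings.

1. Apply 1:1 hexadecane/silicone oil, 2% in pentane, and let the pentane evaporate.
2. Form the membrane and equilibrate for five to ten minutes.
3. Take your usual baseline, add protein and compare single-pore steps.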